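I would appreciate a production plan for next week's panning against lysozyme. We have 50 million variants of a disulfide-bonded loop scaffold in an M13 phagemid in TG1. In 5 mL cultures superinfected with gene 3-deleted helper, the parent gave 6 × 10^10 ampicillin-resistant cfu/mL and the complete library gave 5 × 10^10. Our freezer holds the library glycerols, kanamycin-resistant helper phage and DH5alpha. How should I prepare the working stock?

Use ordinary superinfection. Some randomized libraries yield several logs less than their parent, possibly because harmful variants reinfect F-positive producers, and those call for electroporation into F-negative cells carrying helper. Your complete library already yields about as much as its parent, so that transfer would add work and risk losing clones for no demonstrated benefit.

Inoculate enough TG1 stock to cover the library many times, grow to mid-log phase, add helper and continue overnight under your pilot conditions. Clear and titer the supernatant. At your present yield, 1 mL supplies about 1,000 copies per clone.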